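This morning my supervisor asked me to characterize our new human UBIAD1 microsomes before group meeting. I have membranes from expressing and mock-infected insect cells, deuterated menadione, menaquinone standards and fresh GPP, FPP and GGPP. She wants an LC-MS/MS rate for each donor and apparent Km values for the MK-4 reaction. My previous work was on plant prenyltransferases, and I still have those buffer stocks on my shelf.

My old habit would be to put millimolar magnesium in everything, and that would distort this comparison. In these membranes, the donor determines whether added Mg²⁺ helps or hurts. MK-4 from GGPP peaks with none added. MK-3 from FPP rises between 0.1 and 30 mM, and MK-2 from GPP rises between 1 and 30 mM. One magnesium-rich stock would cost me MK-4 and exaggerate the shorter products.

I will begin with fresh 100 mM Tris-HCl at pH 8.5, free of added divalent metal. It needs 1 mM DTT, or I should expect no detectable activity. Every 1 mL tube gets 5 µg microsomal protein, 100 nM deuterated menadione and 100 nM of one donor. Crossing three donors with 0, 0.1, 1, 10 and 30 mM MgCl₂ makes fifteen conditions. I will also set up mock membranes and tubes lacking DTT, which should be nearly blank.

The tubes spend three hours at 37 °C. Then I stop them with ethanol, spike in internal standard, extract with hexane and run the LC-MS/MS.

For each GGPP point, I will compute loss = 1 − (rate with added Mg²⁺ / rate without). I especially need measurements at 0.1 and 1 mM, where I cannot assume the size of the effect. Seeing FPP improve as GGPP declines would argue against simple enzyme damage. My slide will compare donors in one buffer and at their own optima, with magnesium beside each number. I won't call anything metal-independent without chelation and add-back, because the membranes bring some Mg²⁺ with them.

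Kinetics come last, supplemented only if the titration shows a gain. I will bracket about 30 nM for menadione and 175 nM for GGPP, going well above the latter because it is an extrapolated estimate.

Experience elsewhere is mixed, so these remain expectations until I have checked them. Purifying the enzyme, washing with chelator or using micromolar donor would mean redoing both the pH profile and every magnesium series from zero.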